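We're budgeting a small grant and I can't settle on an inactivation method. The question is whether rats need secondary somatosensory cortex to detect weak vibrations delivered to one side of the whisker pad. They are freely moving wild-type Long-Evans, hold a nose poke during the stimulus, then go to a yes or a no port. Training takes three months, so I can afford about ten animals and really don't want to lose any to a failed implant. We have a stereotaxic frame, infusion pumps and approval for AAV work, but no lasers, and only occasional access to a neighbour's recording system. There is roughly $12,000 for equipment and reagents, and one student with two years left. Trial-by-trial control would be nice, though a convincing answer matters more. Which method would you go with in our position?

I'd use muscimol through chronic guide cannulae. It suits wild-type rats, uses your pumps and gives strong inactivation with little need for recording. Cannulae, drug and histology should come to roughly $4,000 to $6,000.

While the main cohort trains, pilot coordinates and dose in two or three untrained rats. Your main difficulty is spread into neighbouring barrel and auditory cortex, so use the borrowed recording system here to confirm that S2 goes quiet while barrel cortex still responds. Start with 200 to 300 nl at 0.5 to 1 mg/ml, delivered at 100 nl/min. Leave the injector in for two minutes and test about 30 minutes later.

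Implant bilaterally after training, with four to six skull screws and guides ending about 1 mm above the target. Implant loss is uncommon with a dry skull, good anchoring and protective caps, and operating in two batches limits the risk. Habituate the rats with mock infusions so you can avoid anaesthesia on test days.

Give each rat about three sessions each of contralateral, ipsilateral and bilateral muscimol at the same dose per site, plus three saline sessions, counterbalanced and at least 48 hours apart. Use saline as the control, because silencing one side can bias reports toward "no" when contralateral and "yes" when ipsilateral. Evidence for this is mixed and it may not hold in rat S2, so check for opposite shifts in false alarms that cancel bilaterally. If bilateral infusion leaves little bias, its loss of d-prime is your best estimate of the sensory contribution, which may be much smaller than the contralateral deficit suggests.

Measure full psychometric curves, including no-stimulus trials. Unilateral inactivation can also bias turning, so counterbalance the yes port's side across rats and analyse sensitivity separately from bias. Finish with fluorescent muscimol to check placement, remembering that it spreads less than the ordinary drug.

If implants are unacceptable, hM4Di with deschloroclozapine is the best alternative, but suppression is partial, a null result is hard to interpret, and you would need virus controls from your ten rats. Optogenetics is worthwhile only if timing becomes the question, since covering rat S2 with light and validating it would consume much of your student's time. With muscimol, you could finish in about a year.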